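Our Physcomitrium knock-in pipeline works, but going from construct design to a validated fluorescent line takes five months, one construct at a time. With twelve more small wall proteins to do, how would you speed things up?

Run all twelve in two overlapping batches, since most of those five months is spent waiting for moss. Seven to nine months overall is plausible.

- Synthesize the donors together, with 500 to 1,000 bp homology arms and an acid-tolerant fluorophore such as mCherry, because the wall dims GFP.
- Cotransform with Cas9 and a guide that cannot cut the edited allele, using transient selection to skip the second selection round.
- Screen small colonies by PCR across both junctions, saving sequencing, copy number and ploidy checks for three lines per gene.

Small wall proteins may not tolerate a large tag, so build two positions upfront, avoiding signal peptides, propeptides and GPI signals. Transient expression can eliminate poorly secreted fusions early, but still check the final lines for free fluorophore by western and for any knockout-like phenotype.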